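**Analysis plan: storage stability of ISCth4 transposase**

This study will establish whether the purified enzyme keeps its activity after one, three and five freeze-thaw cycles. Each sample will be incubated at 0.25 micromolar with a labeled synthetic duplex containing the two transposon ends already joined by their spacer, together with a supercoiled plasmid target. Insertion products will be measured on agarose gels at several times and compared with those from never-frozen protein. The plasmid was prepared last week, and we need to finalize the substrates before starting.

Keep the target plasmid supercoiled and run the assay as designed. Supercoiling is a concern when this enzyme must create a Figure-eight junction from a donor plasmid. In that assay it can conceal activity, so the donor is linearized before protein is added. Here the junction is supplied ready-made, and the only step measured is integration, which favors supercoiled targets. Cutting the plasmid would just slow the reaction. Use one target preparation throughout, include a no-protein control, and express each sample's initial insertion rate relative to that of the never-frozen enzyme.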